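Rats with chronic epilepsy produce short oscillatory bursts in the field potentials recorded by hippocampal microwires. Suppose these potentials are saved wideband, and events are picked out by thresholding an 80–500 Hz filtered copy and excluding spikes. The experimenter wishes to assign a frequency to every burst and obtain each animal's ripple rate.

Ordinarily one maximizes the filtered spectrum, but that equals |H(f)|²|X(f)|², where H is the filter response and X the burst's transform, so the filter biases the answer.

A Gaussian envelope with standard deviation τ gives an amplitude spectrum with standard deviation 1/(2πτ). For τ = 15 ms, this is about 11 Hz. A strong 72 Hz burst therefore extends past 80 Hz, and even a perfect filter passes its flank while deleting its peak.

Hence, locate the peak in unfiltered |X(f)|², searching 60–500 Hz with line noise handled, and count events below 80 Hz separately as gamma.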